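A flat trace can persuade you that a mutant bacteria-bursting enzyme is dead. Some such variants leave a cell suspension cloudy for an hour and then clear it rapidly, possibly because wall damage must first accumulate.

Horse neutrophils can similarly look feeble. Their chemically triggered oxidative burst peaks near an hour, for unknown reasons, so a half-hour recording suited to other mammals catches only the rise. In each case, observation stops before the response has developed.

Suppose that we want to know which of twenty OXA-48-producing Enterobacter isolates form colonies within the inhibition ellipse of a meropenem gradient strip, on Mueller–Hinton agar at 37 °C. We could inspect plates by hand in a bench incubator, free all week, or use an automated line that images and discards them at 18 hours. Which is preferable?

The automated line also imposes a fixed stop, which turns latecomers into negatives. The lawn sets the pace, as the normal enzyme does, while drug-stressed survivors may lag like the mutant, leaving positives undercounted.

Choose the bench. Around meropenem disks, OXA-48-like producers can show no colonies at 20 hours and some by 40. With strips this is only a suspicion, so test it. Read the inhibitory concentration at the standard time, photograph the plates, and hold clear ellipses as undetermined until a second inspection at 40 hours. Since fading drug could also permit growth, incubate a susceptible strain with its own strip, and each isolate with a meropenem–avibactam disk, for the same period. Both should remain free of inner colonies.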